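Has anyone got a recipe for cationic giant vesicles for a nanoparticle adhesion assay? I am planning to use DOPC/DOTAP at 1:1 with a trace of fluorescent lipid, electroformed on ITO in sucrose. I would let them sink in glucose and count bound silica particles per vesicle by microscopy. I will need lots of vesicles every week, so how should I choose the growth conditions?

Test temperature before adopting the plain DOPC recipe. A related cationic mixture, DOPE/DOTAP with about 5 mol% head-labeled TopFluor-DOPE, fails uncooled and needs three hours near 3 °C at raised AC amplitude. Whether yours benefits is unknown. Swell one chamber at room temperature and another at about 3 °C, keeping slides, field and duration identical, then count the giant vesicles that sediment in matched glucose. If the cold chamber wins, keep cooling. If room temperature does as well, skip it. If neither produces vesicles, try a higher amplitude in the cold first.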